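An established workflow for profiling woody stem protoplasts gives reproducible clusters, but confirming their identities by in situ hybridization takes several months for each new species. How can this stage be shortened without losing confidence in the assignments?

The biggest saving comes from assigning most clusters with independent evidence and reserving hybridization, in multiplexed form, for the uncertain ones.

1. Transfer labels from a validated species using orthologs, or SAMap where duplications complicate the matching. Treat these as provisional, since paralogs can differ in expression.

2. Anchor the clusters to tissue that was never digested. Identify rays, vessels and fibers first, by correlating clusters with whole transcriptomes of laser-captured cells. Bulk RNA-seq of serial tangential cryosections from about three stems then orders the stages from phloem to wood and exposes protoplasting artifacts.

3. Choose two or three specific, well-expressed markers for each unresolved cluster, plus one or two confident clusters to test the transfer.

4. Detect them by HCR RNA-FISH. Synthetic probes eliminate cloning, three or four genes can be imaged together, and staining takes about three days. Include a known positive and a no-probe control, and put weak targets in the far-red channel, where lignin autofluorescence is lower.

Accept an identity when two independent lines of evidence agree, at least one transcriptome-wide, and require imaging for any new cell type. In debarked stems, a cluster high in WOX4, PXY and PIN1 may be rays, which hybridization can falsely confirm as cambium, reversing that lineage. This may not hold everywhere, so check it against the ray reference and see whether its signal follows rays in tangential sections.

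If autofluorescence overwhelms HCR, use chromogenic detection on the shortened list. Xenium or a similar platform becomes worthwhile when dozens of genes need mapping.

Fix and embed neighboring internodes at the protoplast harvest, and freeze others for cryosections, so that sectioning and permeabilization can be optimized while sequencing is under way.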